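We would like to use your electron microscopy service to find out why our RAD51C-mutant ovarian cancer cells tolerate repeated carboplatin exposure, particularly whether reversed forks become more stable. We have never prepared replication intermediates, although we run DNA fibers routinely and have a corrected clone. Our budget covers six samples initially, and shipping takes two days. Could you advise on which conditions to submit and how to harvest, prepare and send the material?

I'd submit parental mutant, carboplatin-tolerant mutant and corrected cells, each untreated and treated. If you have no separate tolerant population, use mutant and corrected cells untreated, challenged once, and challenged 24 hours after a lower pre-dose. Either is a pilot that will need replication. First check for RAD51C reversion and restored RAD51 foci, since reversion is a well-established route to resistance.

Use fibers to choose one dose that slows forks, starting around 50 to 200 µM for four hours. Include a degradation assay with and without 50 µM mirin, because EM counts alone cannot separate increased formation from greater stability. Request scoring of gaps behind forks too, since repeated platinum might favor repriming over reversal in your line. I'd skip mirin for EM initially, as it may shift forks toward reversal as well as protect them.

Harvest about 10 to 20 million subconfluent cells per sample into ice-cold PBS and crosslink immediately to preserve the forks. In 10 ml, add trimethylpsoralen to 10 µg/ml, leave five minutes in the dark, and irradiate at 365 nm in an open dish on a cold metal block. Plan on three cycles with fresh psoralen. Exposure is typically several minutes but depends on the lamp, so measure its output and rehearse on spare cells.

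Isolate nuclei, digest with proteinase K, extract with chloroform and isoamyl alcohol, precipitate, and dissolve in TE. Use wide-bore tips and never vortex. Aim to send 30 to 50 µg per sample on cold packs on a Monday, with a gel image and treatment details, keeping a backup aliquot.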